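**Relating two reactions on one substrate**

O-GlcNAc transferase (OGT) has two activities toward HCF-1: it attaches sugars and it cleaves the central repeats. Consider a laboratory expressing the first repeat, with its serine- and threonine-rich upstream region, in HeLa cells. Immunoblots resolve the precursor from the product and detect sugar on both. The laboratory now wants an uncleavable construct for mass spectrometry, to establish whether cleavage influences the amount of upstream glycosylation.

The way cleavage is blocked largely determines the answer. Substituting the cleavage-site glutamate, however conservatively, strengthens binding to cofactor-loaded OGT. Upstream glycosylation then declines, probably through enzyme sequestration, and cleavage falsely appears stimulatory. Preventing docking avoids this because the upstream region attracts OGT by itself.

Build the principal control by converting repeat threonines 17, 19, 21 and 22 to alanine, leaving glutamate 10. Build a second lacking the entire repeat, and verify that both remain uncut. If tryptic coverage requires added lysines, put them in every construct and check that they alter neither reaction.

Measure one upstream peptide in each mutant and, separately, in wild-type precursor and product:

Glycoform fraction = glycoform signal ÷ summed signal of all forms, including unmodified peptide.

Agreement among all four samples argues against a substantial role for cleavage. A change common to both mutants may reflect loss of either cleavage or recruitment.

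Support for this approach comes from lightly replicated work on overexpressed fragments. With full-length protein, test for trapping by adding a glutamate mutant and comparing glycosylation and binding, with UDP-GlcNAc present.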